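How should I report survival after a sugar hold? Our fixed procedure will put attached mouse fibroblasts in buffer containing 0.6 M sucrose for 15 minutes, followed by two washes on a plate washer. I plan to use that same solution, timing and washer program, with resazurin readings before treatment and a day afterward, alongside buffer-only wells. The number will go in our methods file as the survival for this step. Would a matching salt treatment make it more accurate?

Rushing to fold in a salt result would give you a number for a treatment that your cells never receive. Your planned measurement is the right one.

The choice of solute matters when survival is turned into a general limit on cell shrinkage. Adherent bovine pulmonary artery endothelial cells come through 15 minutes of hypertonic sucrose with fewer viable cells than they do with NaCl at the same calculated osmolality. Laboratories don't all agree on this, so anyone seeking such a limit should test both solutes on their own cells, matched by osmometer.

You only need survival under your procedure's exact solution and handling. Any loss from that sucrose or those washes belongs in your answer, regardless of how it comes about.

Read replicate wells, remove the dye, carry out the step, and read again after 24 hours. Divide final by initial signal for each well, then divide by the average of that ratio in the buffer-only wells. Report this as the relative viable yield for the step, stating the solution and washer program, and leave out the salt.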